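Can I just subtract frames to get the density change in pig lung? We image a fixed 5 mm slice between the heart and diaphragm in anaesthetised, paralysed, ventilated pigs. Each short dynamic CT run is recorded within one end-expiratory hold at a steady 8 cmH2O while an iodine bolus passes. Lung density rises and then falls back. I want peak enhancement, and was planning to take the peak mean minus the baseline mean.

Yes, that subtraction is right for your experiment.

The time to worry is when the frames come from different phases of a breath. Pig lung at that level tends to be denser towards the hila, so inspiration slides denser tissue into the plane and masks some of the fall due to inflation. Labs disagree about that gradient, and you would want to check it with adjacent slices if you ever measured within-breath changes.

Your baseline and peak both fall within one hold, at constant pressure, in a paralysed animal. There is no inspiration to carry different tissue into view, so there is no respiratory displacement to correct.

Draw a lung region that leaves out large vessels and bronchi. Take particular care with vessels, because a little opacified blood can lift the mean considerably. Apply that region to every frame, average the frames before contrast arrives, and subtract this baseline from the peak of the curve. Report the answer in HU as peak enhancement for that slice during an end-expiratory hold at 8 cmH2O.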